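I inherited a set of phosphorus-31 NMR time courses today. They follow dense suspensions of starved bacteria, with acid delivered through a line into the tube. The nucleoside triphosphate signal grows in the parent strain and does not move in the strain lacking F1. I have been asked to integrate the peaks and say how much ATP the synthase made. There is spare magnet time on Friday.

The only blank here is a starved mutant that nobody has shown can still make ATP. If its substrate-level phosphorylation has failed too, its spectra would stay flat whatever produced the parent's signal. On Friday I will run the parent, the F1 deletion and an FO deletion, splitting each starved suspension among acid, mock and 5 mM glucose. I will subtract a mutant's mock-corrected acid response only if its glucose response matches the parent's. A competent FO deletion may still respond to acid, and I will report that portion as unexplained.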